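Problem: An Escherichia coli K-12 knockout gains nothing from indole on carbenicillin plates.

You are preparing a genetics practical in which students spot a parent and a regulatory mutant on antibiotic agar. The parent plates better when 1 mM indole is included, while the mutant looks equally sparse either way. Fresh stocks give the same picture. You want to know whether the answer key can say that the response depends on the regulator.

Possible cause: The knockout may have a different protective indole range. Repeating the same plates, or changing only carbenicillin, cannot exclude this. Such shifts are known mainly from qualitative Pseudomonas work with ampicillin, so check directly in K-12.

Remedy: Find a carbenicillin level for each strain that cuts growth sharply and comparably. Then vary indole through 0, 0.1, 0.25, 0.5 and 1 mM, on both drug and drug-free agar. Seal the concentrations apart to contain vapour, and read them after the same interval. At each concentration, calculate log10(count with drug/count without drug) and subtract the corresponding value without indole. Positive values indicate protection. If none appear, widen the series to 0.05 mM and, growth permitting, 2 mM, and try slightly more and less antibiotic. Regrow stray colonies on plain medium and retest them, since they may be stably resistant.

Interpretation: If any concentration reliably helps the mutant, the key should say that protection can occur without the regulator. Describe it as required over the tested range only when all tolerated concentrations fail and complementation repairs the defect.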